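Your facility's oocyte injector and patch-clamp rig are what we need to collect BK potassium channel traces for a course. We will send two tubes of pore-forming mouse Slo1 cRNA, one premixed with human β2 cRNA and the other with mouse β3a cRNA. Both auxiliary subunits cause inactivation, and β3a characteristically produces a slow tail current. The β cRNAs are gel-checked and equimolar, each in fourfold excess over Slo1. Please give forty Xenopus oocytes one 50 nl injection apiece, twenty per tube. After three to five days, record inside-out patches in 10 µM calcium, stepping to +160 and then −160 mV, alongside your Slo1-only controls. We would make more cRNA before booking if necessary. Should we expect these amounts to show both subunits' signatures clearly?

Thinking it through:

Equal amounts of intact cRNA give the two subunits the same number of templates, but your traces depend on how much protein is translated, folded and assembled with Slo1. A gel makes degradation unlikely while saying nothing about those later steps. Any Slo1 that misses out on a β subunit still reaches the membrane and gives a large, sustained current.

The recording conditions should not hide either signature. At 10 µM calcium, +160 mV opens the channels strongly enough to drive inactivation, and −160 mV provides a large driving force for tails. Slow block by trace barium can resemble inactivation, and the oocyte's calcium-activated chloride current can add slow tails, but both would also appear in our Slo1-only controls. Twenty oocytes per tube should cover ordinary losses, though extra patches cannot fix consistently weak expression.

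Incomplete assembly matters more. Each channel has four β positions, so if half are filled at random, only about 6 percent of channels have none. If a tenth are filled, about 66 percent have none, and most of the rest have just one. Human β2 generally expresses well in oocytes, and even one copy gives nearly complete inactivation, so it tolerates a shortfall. The same arithmetic means that β3a can fall well short of filling every position and still be present in most channels. What matters, then, is whether your design gives it any serious handicap. It is supplied in fourfold molar excess over Slo1, and premixing ensures that both messages enter together. Because each oocyte is injected from just one tube, there is also no β2 in those cells to take its places.

Nothing in the set-up reveals the potency of mouse β3a itself, but there is experimental evidence, though limited, that modest doses suffice when it has no competitor. Comparing an early patch with the controls you have already requested will make that plain at no extra cost.

You can make the booking without preparing more cRNA, and we will inject and record as you describe. I have good confidence that the β2 patches will inactivate and show hardly any tail, while the β3a patches will inactivate more quickly and show their characteristic slow one.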